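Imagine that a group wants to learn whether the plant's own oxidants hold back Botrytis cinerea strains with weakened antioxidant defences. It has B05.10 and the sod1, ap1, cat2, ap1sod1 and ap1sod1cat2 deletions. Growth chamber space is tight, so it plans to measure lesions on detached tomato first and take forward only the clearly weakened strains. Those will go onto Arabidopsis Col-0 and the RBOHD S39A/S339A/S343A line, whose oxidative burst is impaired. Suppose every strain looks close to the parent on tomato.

A quick reading would cancel the follow-up and discard the very strains that the Arabidopsis burst restrains.

Question 1. Why is the tomato result a poor basis for selection?

Detached tomato largely hides the defects of B05.10 detoxification mutants. Attached bean, Nicotiana benthamiana and Arabidopsis reveal stronger ones, mainly where SOD1 is missing. The result cannot be taken as evidence of a weak tomato burst either, since that explanation is unproven and detachment could be responsible.

Question 2. How should the group choose its strains?

It should inoculate the parent and mutants on all four hosts simultaneously, in three runs of five plants per host, with at least three inoculations per plant and strain. Conidia should be ungerminated and at 100,000/mL, because pregermination makes the parent more tolerant of oxidants and reduces the measurable effect of the Arabidopsis burst.

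Tomato and bean receive 20 µL droplets in Gamborg's B5 with 25 mM glucose. Arabidopsis receives B5 with 50 mM glucose and 0.3% agar, and N. benthamiana receives spore-bearing water-agar plugs over 10 µL of the bean medium. The group should score at 60 hours, fit a strain × host interaction and select from the within-host comparisons with the parent.

Question 3. How should it then test the role of the burst?

It should compare Col-0 with the RBOHD line at 48 hours, recording both lesion size and lesion frequency. The parent also benefits from the impaired burst, so the quantity of interest is the mutant's gain minus the parent's gain.

The burst causes part of the defect of ap1sod1 and ap1sod1cat2. Expect them to recover partially, forming lesions about one and a half to two times as often. The sod1 and ap1 single mutants make larger lesions much as the parent does, and cat2 shows no clear gain. Absence of extra rescue does not exclude a role for host oxidants. The group should keep both multiple mutants and run them beside the parent on both lines.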